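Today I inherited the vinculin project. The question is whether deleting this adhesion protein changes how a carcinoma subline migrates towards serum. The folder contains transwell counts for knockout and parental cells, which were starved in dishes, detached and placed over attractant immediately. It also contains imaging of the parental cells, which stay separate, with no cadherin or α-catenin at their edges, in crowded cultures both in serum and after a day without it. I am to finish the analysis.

The standard routine is to starve, detach and assay at once, and its weakness is that detachment destroys cell–cell junctions. Where those junctions normally hold controls back, the controls speed up and a knockout can seem to do nothing. Vinculin can act at junctions, so I should consider whether these cells needed to be packed onto the membrane and starved there first.

The imaging answers that. Even when crowded and starved, the parental cells do not join up. Detachment therefore removed no junctional restraint, and half a day on the filter would have none to restore. Immediate seeding was appropriate, and I can use the counts I have.

I will check that both genotypes were loaded at the same viable cell number and fixed at the same time. Then I will average the replicate inserts, divide knockout by parental within each experiment, and summarise those ratios with a confidence interval. Whichever way it comes out, I will report it as the effect of vinculin loss on the migration of individual cells.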